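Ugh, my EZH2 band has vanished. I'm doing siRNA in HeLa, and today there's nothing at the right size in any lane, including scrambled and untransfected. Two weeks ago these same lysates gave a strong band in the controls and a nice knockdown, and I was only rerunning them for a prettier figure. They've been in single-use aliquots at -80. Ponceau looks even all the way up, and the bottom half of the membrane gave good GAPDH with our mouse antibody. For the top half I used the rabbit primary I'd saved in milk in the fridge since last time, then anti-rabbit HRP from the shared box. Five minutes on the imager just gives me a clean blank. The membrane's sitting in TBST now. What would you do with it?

I'd reprobe it with fresh primary and a different anti-rabbit HRP. The primary stored in milk has most likely gone off, but the shared secondary is also suspect, since your mouse GAPDH didn't test it.

- First, dot 1 µl of any rabbit antibody stock on scrap nitrocellulose, dry, block and probe with the shared secondary. No signal with ECL points to the secondary.
- Skip stripping. Reblock for 30 minutes and add fresh EZH2 antibody overnight at 4°C, at your previous dilution.
- Wash, then give it an hour in secondary at about 1:5,000, without azide, which inhibits HRP.

If it stays blank, check that the cut left the 90 to 100 kDa region intact, then rerun an aliquot with another antibody vial. Store reusable primary in BSA with 0.02% azide.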